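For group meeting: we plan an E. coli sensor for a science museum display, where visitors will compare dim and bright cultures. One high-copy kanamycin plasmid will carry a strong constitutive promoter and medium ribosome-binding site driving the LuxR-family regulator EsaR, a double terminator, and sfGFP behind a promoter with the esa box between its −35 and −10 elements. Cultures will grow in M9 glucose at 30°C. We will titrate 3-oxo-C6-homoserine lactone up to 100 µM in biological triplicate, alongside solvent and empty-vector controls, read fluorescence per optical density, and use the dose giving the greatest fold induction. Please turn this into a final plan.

EsaR binds DNA without its signal and lets go when the signal arrives, so with the esa box between −35 and −10, we should get dim cultures in solvent and bright ones with lactone. The logic is sound. Readthrough from the strong promoter could lift the dim state, but the double terminator should contain it, and lactone hydrolysis should be modest over a day in near-neutral M9 at 30°C.

We are less comfortable with the amount of repressor. A strong promoter on a high-copy plasmid could make so much EsaR that even a small unliganded fraction keeps the operator occupied. Going to 100 µM may overcome that, though we can't be confident. If the curve stays low, we would see the same thing from excess repressor as from a promoter weakened by inserting the box, and those need different repairs. Solvent and empty-vector controls cannot separate them. The same plasmid without EsaR could, because it would show how bright this reporter can get.

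Even an impressive fold induction could mislead us. If the uninduced signal barely exceeds background, a large ratio can come from two cultures that both look dark. Slower growth could also raise fluorescence per optical density while leaving the tube no brighter. Visitors will see total light, so the ratio alone could choose the wrong dose.

We will build the sensor alongside an otherwise identical plasmid with esaR deleted, and run both through the planned triplicate titration. We will then choose the lowest dose that looks clearly brighter than solvent in the actual display vessels, under the exhibit's blue light and filter. If only the deletion glows well, we will weaken EsaR's ribosome-binding site, and if it too is dim, we will rework the reporter.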